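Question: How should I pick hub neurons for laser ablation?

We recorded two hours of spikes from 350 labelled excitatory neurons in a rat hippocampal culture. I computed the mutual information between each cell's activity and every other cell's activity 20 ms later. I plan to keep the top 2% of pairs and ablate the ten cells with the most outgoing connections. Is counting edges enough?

Best answer: Your hubs could be cells with few synapses onto their supposed targets. Mutual information also rewards a spike that predicts silence. Even among excitatory cells, such pairs can crowd the top scores, and most are unconnected. Transfer entropy has the same weakness.

Before counting edges, binarize the trains and tabulate each source's state against its target's next state, with 1 meaning a spike. The sign of n11·n00 − n10·n01, where n counts each combination, is the lagged correlation's sign. Report the negative fraction of your top 2%, then rank only positive pairs. If that fraction is large, this can yield several times more connections at equal precision, a bigger gain than background correction offers.

Real synapses can look negative at the wrong lag, though. If timing is precise and delays vary, first scan lags in roughly 1 ms bins and take the sign at each pair's cross-correlation peak. That combination is untested, so try it on simulated cultures with known hubs. Set your cutoff there too, then recount outgoing edges to choose candidate cells.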